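Anyone ranking gene-silencing RNAs would assume that a brighter target reporter means weaker silencing. But on long reporters, brightness also tends to rise with the target site's distance from the fluorescent gene, possibly because distant cuts let translation continue.

Likewise, spinal fluid protein and brain water diffusion can seem biologically linked in older adults. Large fluid cavities may be diluting the first while inflating the second. Each reading may answer partly to something that nobody meant to measure.

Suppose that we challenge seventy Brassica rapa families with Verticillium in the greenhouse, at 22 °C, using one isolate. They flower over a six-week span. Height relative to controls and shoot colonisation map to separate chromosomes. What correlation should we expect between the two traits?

The families vary in a further trait, and any trait that feeds two scores can couple them. Development time stands where site distance and cavity size stood, so predicting zero could hide a cost of selecting on height.

Separate loci permit such coupling. In Arabidopsis, slow families can be both more stunted and less colonised, probably explaining a height–colonisation correlation near +0.3. In Brassica crops, however, worse symptoms can accompany more fungus, so establish the direction locally.

1. Record days to maturity, D, in mock-inoculated plants.
2. Measure relative height, H, and colonisation, C, sampling at first fruit maturity.
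3. Calculate r(H,D) × r(C,D), the correlation expected from development alone.
4. If both coefficients are negative, expect this path to push healthier-looking families towards heavier colonisation. Compare the product with the observed r(H,C).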